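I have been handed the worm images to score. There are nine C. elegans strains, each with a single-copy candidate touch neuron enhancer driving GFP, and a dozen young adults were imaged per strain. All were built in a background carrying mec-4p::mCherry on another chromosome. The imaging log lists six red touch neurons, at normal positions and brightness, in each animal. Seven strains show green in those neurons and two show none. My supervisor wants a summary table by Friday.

Can I take the two blank strains at face value? I would hesitate if GFP were my only way of seeing the touch neurons. A strain in which they had died or adopted another fate would then look just like one with a silent enhancer, however well the other strains glowed. I would have to stain for a separate cell marker and leave the call open if that was missing as well.

But the log already answers this. The mCherry comes from a separate locus and does not rely on any enhancer being tested. It reports a touch neuron gene, and it looks normal in the very animals that lack GFP. The cells are therefore present and recognisable, and an antibody would only repeat that information.

I will score the images in the ordinary way. Seven of nine candidates go down as active. For each of the other two I will write, "No GFP was detected in mCherry-positive touch neurons in twelve of twelve young adults." That statement covers only the stage we imaged.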